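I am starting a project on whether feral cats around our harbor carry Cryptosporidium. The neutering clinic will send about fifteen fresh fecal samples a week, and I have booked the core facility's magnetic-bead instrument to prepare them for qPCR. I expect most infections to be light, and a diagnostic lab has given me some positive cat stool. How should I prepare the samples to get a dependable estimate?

Wash them first, because directly extracted cat feces can inhibit almost every reaction and conceal light infections. In a hood, mix 100 mg vigorously with 1 mL of 2:1 (v/v) chloroform:methanol in a resistant tube. Centrifuge, discard the liquids as halogenated waste, dry all the solids at 40°C, and extract those. DNA largely stays behind, and the delay can shrink by three to four cycles. Evidence is thin, so confirm that your positive stool amplifies at least as early washed as unwashed. Inhibition can persist, so check negatives with spiked control DNA.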